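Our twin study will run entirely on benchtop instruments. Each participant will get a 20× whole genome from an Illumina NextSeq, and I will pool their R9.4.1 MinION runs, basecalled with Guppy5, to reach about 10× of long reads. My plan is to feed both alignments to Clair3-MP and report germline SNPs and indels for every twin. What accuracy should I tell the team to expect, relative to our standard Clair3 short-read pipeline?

I should tell them to expect worse calls, with nearly twice the error, measured as 1 − F1. It is tempting to think that 20× leaves room for any extra reads to help, but it is already enough for Illumina-only Clair3 to beat Clair3-MP with 10× R9.4.1. At 30× Illumina, the gap would be about threefold. Pooling small runs still leaves me with shallow, noisy long reads, and the joint model loses despite having been trained on such mixes.

The answer would change if our Illumina coverage were only about 10×, where combining wins. It would also change if we raised Nanopore to at least 20×, which should cut overall error by something like a sixth to a half relative to Clair3. Even then, I would expect poorer indels genome-wide.

Not every lab sees the same result, so I'll measure ours.

First, I'll pick a human truth sample that was left out of training and has reads from our chemistries. Agreement between identical twins won't substitute, since both could receive the same wrong call.

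Second, I'll extract one chromosome and downsample it to 20× Illumina and 10× Nanopore.

Third, I'll call each platform by itself with the best caller we have for it, then run Clair3-MP on the pair.

Fourth, I'll score all three callsets against the truth, keeping SNPs and indels separate, across the chromosome and in the regions that matter to us.

Fifth, I'll compute (1 − joint F1)/(1 − best single-platform F1) for each category. Anything near one gets repeated with a new random subsample.

I'm changing the plan to Clair3 on the NextSeq reads alone. Joint calling goes back in only where my ratio comes out below one.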